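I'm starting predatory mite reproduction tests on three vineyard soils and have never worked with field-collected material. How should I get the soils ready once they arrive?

Air-dry them at room temperature just enough to sieve to 2 mm, mix each thoroughly, then kill the resident fauna, since native mites would confuse your counts. Two or three cycles of 48 hours at −20 °C and 48 hours at room temperature usually work, best on slightly moist soil. Avoid autoclaving, which changes the chemistry, and heat-extract a subsample to confirm nothing survived.

Measure pH, texture, organic carbon, water holding capacity and copper, which vineyards accumulate from fungicides. Ask for spray records too.

Store at 4 °C. A week before testing, moisten to about 50% of each soil's capacity, keeping it crumbly, and leave pH alone. Run artificial soil controls alongside, and check mite recovery by adding a known number to each soil, because clays can extract poorly.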